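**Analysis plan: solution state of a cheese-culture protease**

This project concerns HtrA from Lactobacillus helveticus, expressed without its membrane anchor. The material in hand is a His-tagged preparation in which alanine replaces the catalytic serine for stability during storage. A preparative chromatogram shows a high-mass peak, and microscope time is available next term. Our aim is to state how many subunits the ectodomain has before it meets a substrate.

The natural first move would be to image the large peak by cryo-EM and count its subunits. We will not base the assignment on that. The Ser→Ala change can produce an ordered assembly that the resting wild type does not form, and cryo-EM would largely overlook small monomers. Stripping ligands would leave the substitution untested. Our primary sample will therefore be the wild type.

**Preparation.** We will revert the mutation in the existing construct, preserving its boundaries and tag. Both proteins will undergo native nickel and size-exclusion purification, with every peak retained. Precautions against self-digestion will be added only if we see degradation.

**Eligibility.** Wild-type fractions must be full length by SDS-PAGE and must cleave β-casein at 37°C with both proteins at 10 µM.

**Measurement.** Paired runs on a calibrated column will use 10, 50 and 200 µM loads, with a shift to earlier elution taken as a sign of self-association. Buffers spanning pH 6 to 9 will check for acid dissociation. Isolated peaks will be reinjected to detect slow exchange, which can make their proportions depend on handling.

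**Calculation.** We will estimate subunit number as apparent mass divided by sequence mass, allowing for flexible monomers running somewhat large. Ambiguous values will go to multi-angle light scattering.

**Decision.** Eligible, substrate-free wild type defines the resting state. We will not presume a trimer, since related Gram-positive ectodomains are monomeric. The mutant may substitute only if it matches. Without intact wild type, our conclusion will be provisional.

**Follow-up.** Species confined to the mutant will be reported as mutant-associated and examined by mass spectrometry for peptides, refolding, substrate addition and cryo-EM.

**Scope.** Evidence for the mutation effect comes from one HtrA, so we may find no difference. Our conclusion will not cover membrane-anchored or substrate-bound enzyme.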